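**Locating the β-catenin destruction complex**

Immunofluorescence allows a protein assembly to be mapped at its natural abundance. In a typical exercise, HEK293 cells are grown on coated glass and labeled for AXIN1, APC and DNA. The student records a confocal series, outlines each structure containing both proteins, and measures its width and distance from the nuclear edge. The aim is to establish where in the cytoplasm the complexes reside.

The cell line itself can distort this map. HEK293 constitutively produces adenoviral E1B-55k, which clusters AXIN1, APC, DVL2 and tankyrase even at natural abundance, generally into one body 1–4 µm wide beside the nucleus. Its prominence differs among laboratories and must be checked in each culture. A perinuclear location is not diagnostic. Add an E1B-55k stain, outline it in three dimensions, fill its interior, and list overlapping structures apart from other foci. Trust a localization only once it survives E1B-55k knockdown and recurs in cells that never carried the protein.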